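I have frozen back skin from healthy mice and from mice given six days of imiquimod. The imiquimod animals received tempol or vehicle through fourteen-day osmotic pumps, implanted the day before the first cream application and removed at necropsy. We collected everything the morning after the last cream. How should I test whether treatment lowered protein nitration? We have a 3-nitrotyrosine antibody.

Blot the samples you have. Collection time becomes a problem when tempol is given as separate injections, because skin nitrotyrosine falls shortly after a dose and recovers by the following day. Your pumps were still delivering at necropsy, so there was no drug-free gap, and your usual endpoint is appropriate.

Homogenize the skin in 2% SDS buffer containing protease inhibitors, and run about 50 µg of protein per lane, with all three groups represented on each gel. Probe for 3-nitrotyrosine and GAPDH, keeping exposures below saturation. Since many proteins carry the modification, integrate each entire lane and divide by its GAPDH signal.

Confirm first that the imiquimod mice with vehicle pumps exceed the healthy mice. Then compare the two pump groups, treating each animal as one replicate. A lower value with tempol indicates less nitration during infusion. Similar values mean that this infusion regimen produced no detectable reduction, within the precision of a semiquantitative blot.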